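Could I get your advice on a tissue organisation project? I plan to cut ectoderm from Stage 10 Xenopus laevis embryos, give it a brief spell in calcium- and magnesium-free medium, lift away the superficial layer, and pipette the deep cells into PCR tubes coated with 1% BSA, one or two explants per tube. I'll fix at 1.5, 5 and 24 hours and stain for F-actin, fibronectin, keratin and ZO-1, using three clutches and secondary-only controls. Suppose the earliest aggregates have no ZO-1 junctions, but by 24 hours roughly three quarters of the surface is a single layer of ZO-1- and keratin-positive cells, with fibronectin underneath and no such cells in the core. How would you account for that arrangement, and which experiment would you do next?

The missing ZO-1 at 1.5 hours is the telling detail, because my first thought is that superficial cells could have come along during peeling and then spread over the outside. Those cells are already epithelial, though, and should show up early as keratin-rich, usually pigmented patches that quickly regain junctions. A few might escape notice, but could they cover three quarters of the surface? Embryonic cells at this stage divide without growing, so you would need to have transferred a substantial piece of the layer you removed, which would be hard to miss. Carryover is a poor explanation.

I think the deep cells that find themselves outermost become epithelial. They have one contact-free face, which gives them a cue for apical polarity and a different mechanical environment from their buried neighbours. They assemble tight junctions and keratin, and fibronectin accumulates at their basal side. Fully surrounded cells lack that cue and stay non-epithelial. The 5-hour samples should help show whether this begins in scattered cells or expanding patches.

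Next I would ask whether tension drives the change. Treat aggregates from about 2 to 5 hours with blebbistatin or Y27632, alongside vehicle and a low dose of calyculin A to raise contractility, and score the ZO-1-positive fraction of the surface blind. Less coverage with the inhibitors and earlier coverage with calyculin would support contractility as the link between surface position and epithelial identity.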